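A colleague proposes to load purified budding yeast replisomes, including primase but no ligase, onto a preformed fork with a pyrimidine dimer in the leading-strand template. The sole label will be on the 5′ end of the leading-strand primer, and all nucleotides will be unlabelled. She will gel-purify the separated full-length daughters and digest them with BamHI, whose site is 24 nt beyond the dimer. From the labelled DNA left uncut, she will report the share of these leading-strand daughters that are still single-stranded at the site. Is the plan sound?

Quantify the uncut label and divide it by the total of cut and uncut label, just as she proposes. That ratio answers her question directly.

Resistance needs more scrutiny when labelled nucleotides are incorporated into both daughters. In ligase-free yeast reactions, some lagging-strand daughters survive a cut close to the lesion, and their labelled Okazaki fragments then add to the resistant band. Here, the only label is on the leading-strand primer. Lagging-strand daughters may still be present and may still survive, but they contribute no signal to either band, regardless of why they escape cutting. She is also reporting only whether the site is single-stranded, which is what the digest tests.

The ordinary digest control is enough. An undamaged template, replicated and purified alongside, should give labelled daughters that are cut to completion. A second gel dimension would reveal no Okazaki fragments with this label, and more distant cuts would only remove short gaps that she wants to count. I approve the plan with the single BamHI digest.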